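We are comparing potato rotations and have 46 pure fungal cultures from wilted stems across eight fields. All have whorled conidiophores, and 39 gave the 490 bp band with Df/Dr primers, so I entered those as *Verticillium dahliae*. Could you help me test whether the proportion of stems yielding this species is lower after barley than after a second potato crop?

Confirm the 39 names before modelling them. *Gibellulopsis nigrescens* also inhabits potato, looks similar and can give the same Df/Dr band, as can *V. isaacii* and *V. longisporum*. If lookalikes are commoner under one rotation, they could create or hide your effect.

1. Sequence ITS from every positive with ITS1/ITS4. Repeat poor reads and repurify mixed cultures.
2. Align with authenticated references for all ten *Verticillium* species and *G. nigrescens*, trim to equal length, and build a bootstrapped tree rooted on *Gibellulopsis*. Top database hits can carry misleading names.
3. Run A1f/A1r with a working positive control. A 310 bp band indicates *V. longisporum*, which ITS alone can miss.
4. Count only isolates that group with *V. dahliae* and are A1-negative. Settle uncertain placements by sequencing actin.

Then compare confirmed stems out of all stems plated, treating fields as the replicates. Do not apply a blanket correction to the original counts. Evidence on the frequency of this error is thin, and your sequences will show how often it occurred here.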